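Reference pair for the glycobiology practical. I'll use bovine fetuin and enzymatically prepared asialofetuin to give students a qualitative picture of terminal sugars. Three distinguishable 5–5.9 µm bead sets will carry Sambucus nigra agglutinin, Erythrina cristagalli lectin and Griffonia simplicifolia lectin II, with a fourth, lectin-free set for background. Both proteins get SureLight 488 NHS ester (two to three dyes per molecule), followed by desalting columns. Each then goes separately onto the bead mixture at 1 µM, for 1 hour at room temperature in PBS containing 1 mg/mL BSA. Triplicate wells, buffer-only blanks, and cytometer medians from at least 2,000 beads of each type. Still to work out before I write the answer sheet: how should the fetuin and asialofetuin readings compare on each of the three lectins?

Let's follow the sugars from the protein to the detector. Fetuin carries three complex N-glycans, mostly capped with α2,3- and α2,6-linked sialic acid, plus several sialylated O-glycans. Sialidase removes the caps and leaves galactose, mainly as Galβ1,4GlcNAc on the N-glycans. The GlcNAc stays covered because we have used no galactosidase.

Next we attach dye, which might conceivably obstruct binding. NHS esters react with lysines and the amino terminus, however, and these glycans have no free amines. Two or three small dyes would have to mask most of roughly nine flexible N-glycan branches to change the pattern, which is implausible. Unequal labelling could shift brightness about 1.5-fold, well below the expected contrasts. Desalting leaves most free dye behind, and our lectin-free beads report general sticking by whatever remains.

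On the beads, 1 µM protein is a generous concentration, so minor glycoforms can register. Native fetuin has some uncapped galactose, and asialofetuin may retain a little sialic acid. These can lift the low readings above background, but they are unlikely to rival a protein presenting several suitable branches at once. The cytometer then reports bound protein, so we should compare the two samples within each lectin, since affinity and coupling differ between bead sets.

For the answer sheet, Sambucus nigra agglutinin should be high with fetuin and much lower with asialofetuin, showing loss of α2,6-linked sialic acid. Erythrina cristagalli lectin should show the reverse, low with fetuin and high with asialofetuin, showing exposed β1,4-linked galactose. Griffonia simplicifolia lectin II should be at or near background with both, because neither has appreciable terminal GlcNAc.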